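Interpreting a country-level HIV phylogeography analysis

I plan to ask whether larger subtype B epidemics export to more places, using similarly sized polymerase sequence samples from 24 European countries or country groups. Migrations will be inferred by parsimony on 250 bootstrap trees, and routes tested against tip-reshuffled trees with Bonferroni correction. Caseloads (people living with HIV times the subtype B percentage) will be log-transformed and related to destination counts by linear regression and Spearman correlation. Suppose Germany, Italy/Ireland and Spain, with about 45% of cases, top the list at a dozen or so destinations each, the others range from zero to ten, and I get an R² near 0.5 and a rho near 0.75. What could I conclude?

You could conclude that larger subtype B epidemics tend to export to more destinations among the places sampled, with log caseload accounting for about half the variation in destination counts.

It is natural to wonder whether Germany, Italy/Ireland and Spain create the relationship by themselves, but the numbers rule that out. Log transformation reduces their leverage, and Spearman correlation treats them simply as the top three ranks, regardless of their 45% share of cases. If they led on both measures and the other 21 showed no relationship, rho would be only about 0.33. Reaching 0.75 requires a correlation of roughly 0.6 among the remainder. Their dozen or so destinations also sit just above a range extending to ten, so they continue the trend.

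Similar sample sizes mean that large epidemics do not gain routes merely by contributing more sequences, and the reshuffling test screens out chance links. Report this as a fairly strong country-level association, which does not by itself show that epidemic size causes wider export.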